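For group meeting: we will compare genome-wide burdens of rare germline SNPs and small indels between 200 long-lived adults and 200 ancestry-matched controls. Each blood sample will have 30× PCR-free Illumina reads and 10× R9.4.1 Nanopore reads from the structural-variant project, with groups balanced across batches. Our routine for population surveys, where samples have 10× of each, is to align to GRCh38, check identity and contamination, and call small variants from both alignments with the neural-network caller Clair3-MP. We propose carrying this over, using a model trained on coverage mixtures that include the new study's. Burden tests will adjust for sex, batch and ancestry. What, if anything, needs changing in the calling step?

The obvious worry is a mismatch between model and coverage, but the training mixtures include ours. Groups are balanced across batches, ancestry is matched, and identity checks should catch mispaired datasets. So I expect the combined caller to work. What I'm less sure of is whether our reason for using it carries over.

At 10× Illumina, a heterozygous site averages five alternate reads, and Poisson sampling leaves about 12% of sites with two or fewer. Another 10× from Nanopore supplies evidence we really lack. At 30×, the average is fifteen, and that fraction falls to roughly four in a hundred thousand. Across well-mapped sequence, the shortage that justified combining platforms has essentially gone.

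What would the Nanopore reads still add? R9.4.1 has systematic indel errors, especially in homopolymers, where PCR-free Illumina is much stronger. A well-trained model may simply discount those reads, so I can't assume the calls would be worse, but I expect little gain. Any errors that do get through matter in a rare-variant burden, where false singletons count directly. Batch balance protects against a spurious group difference without removing that noise.

Long reads could help in segmental duplications and other poorly mapped regions. There, however, calls would rest largely on about five noisy reads per allele, which is weak support for a rare variant. Those regions aren't a stated target, and omitting them equally from both groups leaves a valid comparison over most of the genome. That small extra reach doesn't justify processing a second alignment through the caller for 400 people and bringing in a second platform's run-to-run variation.

I would change the calling step to use the 30× Illumina reads alone, with a standard short-read caller and joint genotyping, such as DeepVariant with GLnexus. The Nanopore reads stay with the structural-variant project.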